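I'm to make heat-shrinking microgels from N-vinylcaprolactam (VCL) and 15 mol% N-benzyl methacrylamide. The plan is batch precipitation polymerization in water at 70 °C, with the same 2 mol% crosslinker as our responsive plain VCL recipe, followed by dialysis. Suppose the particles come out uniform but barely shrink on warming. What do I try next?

Too much crosslinker is the usual suspect, but this amount lets the plain recipe collapse.

I do, though, have two ingredients starting together and reacting at different speeds. The quicker one builds the first material, and nothing guarantees that the slower one can join it. Methacrylamides with pyrazoles near the backbone can shut VCL out almost entirely, probably by making the growing chains too hydrophobic. My benzyl group also sits close in, so I suspect particles short of VCL, though that's only an analogy. If so, adjusting the crosslinker would waste batches.

First I'll check whether the comonomer has excluded VCL instead of gaining a VCL shell. Proton NMR of a weighed, dialyzed, dried sample in deuterated chloroform, with an internal standard, will give the comonomer mass, and VCL approximately by difference. If VCL is scarce, I'll start it with the crosslinker and add the comonomer about three minutes after initiation. That should reduce the enrichment, but I'll remeasure composition and compare sizes at 20 and 50 °C.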